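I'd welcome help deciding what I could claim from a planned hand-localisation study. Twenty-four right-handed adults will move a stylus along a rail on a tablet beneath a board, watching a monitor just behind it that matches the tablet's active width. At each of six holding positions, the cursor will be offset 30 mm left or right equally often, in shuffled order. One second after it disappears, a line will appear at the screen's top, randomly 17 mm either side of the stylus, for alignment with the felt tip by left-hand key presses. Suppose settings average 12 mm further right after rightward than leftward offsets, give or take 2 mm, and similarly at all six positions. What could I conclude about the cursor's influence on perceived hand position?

The two cursor conditions differ by 60 mm and the settings by 12 mm. That corresponds to an average shift of 6 mm towards a cursor displaced by 30 mm, or 20% of the offset.

Translating a hidden hand's position onto a screen could introduce a sideways bias that varies along the rail. However, both offsets occur equally often at every position, so such errors subtract out. To create the effect, they would have to reverse with the shuffled offset. Similarly, settings may stay too close to the line's starting point, but its side is random and defined relative to the stylus. Incomplete adjustment could shrink the estimate somewhat, but could not generate it.

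The remembered cursor might also attract the line directly, or occasionally be reported instead of the hand. Confusion alone would require about one trial in five, which is unlikely when the task is always to report the felt tip, and would show as a separate cluster near the cursor. A smaller contribution from visual attraction is not excluded, although removing the cursor before the line appears limits it.

The supported conclusion is that the cursor pulls judged hand position towards itself by about 20% of the discrepancy, roughly 17% to 23% using the stated uncertainty. The influence is similar across the six positions, survives at least one second after the cursor disappears, and occurs even though cursor and hand occupy different planes. This fits partial integration of vision with felt position under these viewing conditions.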